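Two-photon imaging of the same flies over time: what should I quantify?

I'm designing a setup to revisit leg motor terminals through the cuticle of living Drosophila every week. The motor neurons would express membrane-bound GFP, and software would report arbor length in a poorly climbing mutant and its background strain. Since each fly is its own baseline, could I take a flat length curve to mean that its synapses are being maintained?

Best answer: No, because repeated imaging still measures only membrane. On the flight muscles of aging females from several flight-impaired mutant lines, nerve length persists or increases while the fraction of terminal swellings with synaptic markers declines. If legs do likewise, your curve would conceal it.

Before building, fix young and old flies of both strains and stain for Synapsin. Select swellings blind by GFP, calculate the percentage positive per fly, and measure length and climbing. If Synapsin falls beyond controls while length holds, design the experiment around synaptic markers.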